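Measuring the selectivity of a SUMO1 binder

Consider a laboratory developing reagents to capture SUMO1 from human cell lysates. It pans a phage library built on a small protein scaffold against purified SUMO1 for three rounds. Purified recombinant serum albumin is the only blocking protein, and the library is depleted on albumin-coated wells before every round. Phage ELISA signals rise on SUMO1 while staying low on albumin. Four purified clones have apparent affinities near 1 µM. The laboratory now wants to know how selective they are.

Depletion against a blocker does not prove that binders to its proteins have been removed. This matters most when the blocker contains a relative of the target, as milk does for lysozyme, because a selected clone may recognise a surface common to both. In that situation, the purified relative is the first control to test.

Here the inventory of blocking proteins has one entry. Serum albumin is a large helical protein, unrelated in sequence or fold to the small ubiquitin-like SUMO1. The low albumin signal in each round also gives no sign of trouble. The laboratory should therefore follow ordinary practice and choose its comparators from the lysate.

1. Obtain purified SUMO2 and SUMO3, which are close relatives of the target. Include ubiquitin, which is more distant in sequence but shares the fold and is abundant in cells.
2. Titrate each clone against SUMO1 and each relative. Twofold steps from about 0.08 to 10 µM suit these affinities, and the series should be extended downward if responses saturate.
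3. Test albumin at the top concentration as an unrelated protein encountered during selection. If space allows, add another unrelated protein with a charge similar to that of SUMO1.
4. Run the unselected parent scaffold against the same panel to determine whether each interaction was acquired.
5. Calculate Kd(relative)/Kd(SUMO1) for every pairing, using one assay orientation and one fitting model. Treat any Kd above 10 µM as approximate. Oligomeric binders on densely coated surfaces give apparent affinities, which may change if the assay is reversed.

A ratio near one means that the clone does not discriminate. Binding to a relative, with the unrelated proteins and parent scaffold negative, suggests a shared epitope, while binding to unrelated proteins suggests stickiness. If no clone is selective enough, the laboratory can counter-select with the offending relative and repeat the measurements.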